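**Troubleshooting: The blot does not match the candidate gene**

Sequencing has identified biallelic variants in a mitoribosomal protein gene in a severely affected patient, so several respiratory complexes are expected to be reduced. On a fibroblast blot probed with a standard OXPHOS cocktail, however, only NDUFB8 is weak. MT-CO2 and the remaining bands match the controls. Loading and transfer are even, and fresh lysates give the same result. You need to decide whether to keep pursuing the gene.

**Possible cause:** The cocktail judges complex IV by MT-CO2 alone. Although mitoribosomes make this protein, it can persist while other subunits and enzyme activity fall, even in fatal disease.

**Action:** Keep the candidate, and record complex IV as undetermined while you do the following.

1. Probe nuclear-encoded COX4 on a separate membrane, since it migrates near NDUFB8. Never use it to normalize loading.
2. Assay respiratory chain enzyme activities.
3. If proteomics is available, look for a shared decline across each complex's subunits relative to several controls.

**Interpretation:** Activity below your reference range establishes complex IV deficiency. Abundance is reduced if COX4, MT-CO2 or the subunit group is reproducibly below the control range. The complex is unaffected in these cells only if activity and several subunits are normal. Test causation by checking that wild-type cDNA improves the deficits and a control vector does not.

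**Caution:** Evidence comes from very few patients, so the frequency of this problem is unknown. COX4 may not always be more sensitive, and a weak MT-CO2 band remains meaningful.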